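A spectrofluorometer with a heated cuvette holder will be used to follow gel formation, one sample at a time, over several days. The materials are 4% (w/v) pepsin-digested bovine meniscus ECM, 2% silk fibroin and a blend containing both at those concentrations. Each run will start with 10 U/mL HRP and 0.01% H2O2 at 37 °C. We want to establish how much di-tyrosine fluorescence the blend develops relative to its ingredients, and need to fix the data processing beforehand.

The schedule must include complete runs of ECM alone with both reagents. Once HRP and peroxide are present, this digest dims for roughly ten minutes and then brightens a little, with a deeper fall at higher peroxide. Zeroing the instrument on the starting sample, or on a reference cuvette without peroxide, misses the fall. The ECM trace can then sit below zero even while it is rising.

1. Prepare replicate cuvettes of ECM, silk and blend from the same stocks. Keep slit widths, detector gain and cuvette type constant so that traces from separate runs can be added.

2. Equilibrate each sample at 37 °C, add the reagents and mix. Keep the delay before the first reading the same in every run.

3. Record raw intensity at 360 nm excitation and 460 nm emission every 5 minutes for 180 minutes, with automatic blank subtraction switched off.

4. Locate the bottom of each ECM trace, near ten minutes, and subtract that intensity from the subsequent readings. Record the fall from the first reading as a separate result. Crosslinking during the fall is lost from the trace, and any later dimming remains in it. Whether this gives truer values than conventional subtraction is untested.

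5. Subtract the first reading from each silk trace and each blend trace.

6. Align the runs by time since addition, add the mean silk and ECM traces, and compare the measured blend with that total. The total must not stand in for a measured blend, because the ingredients cannot be assumed to add.

7. Judge any gap against the recorded fall. The later ECM zero lifts the total by that amount, so a deficit of that size or less may be dimming concealed by silk. A small surplus does not establish bonds between silk and ECM.

The final figure will overlay the blend and the total, with the ECM fall stated in the legend.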